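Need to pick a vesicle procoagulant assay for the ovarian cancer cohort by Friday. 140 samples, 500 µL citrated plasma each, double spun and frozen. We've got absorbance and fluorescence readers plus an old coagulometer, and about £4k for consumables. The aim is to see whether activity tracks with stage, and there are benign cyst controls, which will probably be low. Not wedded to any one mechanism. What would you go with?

I'd use an annexin V capture prothrombinase assay, such as Zymuphen MP-Activity. It measures procoagulant phospholipid on your absorbance reader, needs very little plasma and should give real numbers in the benign controls. Duplicates will take four plates, so get a quote for five from one lot and check that it fits your budget.

1. Pilot a few benign and advanced cases at the kit dilution to check the range.
2. Thaw each sample once at 37°C, take what you need and refreeze the rest in aliquots.
3. Randomise stages across plates, run blinded and include one pooled plasma throughout.
4. Check that processing delays and spins were comparable between groups, because residual platelets inflate the signal. Allow for platelet count, anticoagulants and histology in the analysis.

The main alternative is a tissue factor dependent factor Xa assay on pelleted vesicles, with and without blocking antibody. It is better if thrombosis or clear cell tumours become the focus, but is laborious, and many samples may be undetectable. Reserve 300 µL for it.

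If the kit quote is too high, a phospholipid-dependent clotting time on the coagulometer is a reasonable fallback, though more sensitive to anticoagulants. Thrombin generation triggered only by washed vesicles captures broader activity, but weak samples duplicate poorly unless you block tissue factor pathway inhibitor with antibodies, in a plasma pool collected in low-contact-activation tubes to keep blanks flat. I'd skip it unless you can afford the antibody and a pilot.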